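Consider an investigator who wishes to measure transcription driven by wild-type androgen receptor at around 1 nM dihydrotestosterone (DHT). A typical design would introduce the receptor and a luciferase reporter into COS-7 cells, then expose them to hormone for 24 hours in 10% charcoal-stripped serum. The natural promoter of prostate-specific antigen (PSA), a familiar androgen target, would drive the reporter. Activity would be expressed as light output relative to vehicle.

Tight hormone binding does not guarantee reporter induction. In this COS-7 system, the PSA construct responds strongly at 10 nM DHT but gives roughly a tenth of that induction, or less, at 1 nM. For low doses, use GRE2-TATA-Luc, which contains two hormone response elements. Since laboratories disagree on this pattern, first run both constructs with vehicle and 0.1, 1 and 10 nM DHT, comparing background as well as induction. Retain PSA if it responds well at the required dose.

A student might ask, "How far can I trust the replacement, and what if it stays dark too?"

Under these conditions, GRE2-TATA-Luc gives about 25-fold induction at 1 nM but only about twofold at 0.1 nM. Its elements are also not androgen-selective. If neither reporter responds, check transfection and receptor expression. If both require 10 nM, check the DHT stock, then see whether replenishing hormone or reducing serum helps. Repeat the comparison, and adopt the reporter that responds clearly at your working dose.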